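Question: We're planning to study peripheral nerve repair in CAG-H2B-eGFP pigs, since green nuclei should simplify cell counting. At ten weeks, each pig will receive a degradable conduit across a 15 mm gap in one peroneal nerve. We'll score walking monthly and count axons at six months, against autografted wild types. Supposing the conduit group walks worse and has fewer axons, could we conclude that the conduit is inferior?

Best answer: Only one of your groups carries a heavily expressed marker, and that marker contains a protein with its own biological activity. Any late harm from making so much of it will be blamed on the treatment, especially if the animals looked fine on enrolment.

Your marker can produce the very outcome you're scoring. CAG-H2B-eGFP pigs may seem normal as newborns, then develop hind limb lameness, ataxia and axonal degeneration at three to five months. The likely reason is excess histone fusion. That window falls between surgery and your endpoint, so you couldn't attribute the result to the conduit. You might reject a good device, and some pigs might need euthanasia before the count.

If you need green nuclei, use heterozygous pigs with IRES-H2B-eGFP knocked into the ACTB 3′ untranslated region. They are about half as bright, which is easily enough, and grow into healthy breeding adults. Check that the source herd walks normally well past five months, then randomise pigs of that one genotype between conduit and autograft. Count nuclei in frozen sections, or use anti-GFP antibody if you embed in paraffin.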